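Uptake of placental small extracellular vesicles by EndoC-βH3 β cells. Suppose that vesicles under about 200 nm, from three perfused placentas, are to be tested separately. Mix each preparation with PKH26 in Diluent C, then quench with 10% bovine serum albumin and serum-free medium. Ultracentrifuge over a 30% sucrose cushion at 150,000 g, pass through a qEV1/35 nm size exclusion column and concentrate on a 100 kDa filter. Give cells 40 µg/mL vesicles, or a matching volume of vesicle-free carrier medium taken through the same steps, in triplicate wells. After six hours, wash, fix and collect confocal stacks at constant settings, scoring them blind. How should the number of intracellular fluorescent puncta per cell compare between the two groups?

Let's ask what could make a fluorescent dot inside a cell. Endosomes holding labelled vesicles will, but PKH26 also forms aggregates, and those of vesicle size could pass through the column with the vesicles and stay on the filter.

To erase the difference, aggregates in the carrier preparation would have to produce about as many puncta as the whole vesicle dose. Here albumin takes up spare dye, the cushion provides a density separation, and the column removes most albumin-bound dye. Some aggregates may survive, but probably too few to rival 40 µg/mL of vesicles. The carrier goes through the same steps, so we get a reasonable measure of that background.

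Could labelling enlarge the vesicles? It could shift their uptake rate somewhat, but it would have to nearly abolish entry to change this comparison. That is unlikely with six hours available for endocytosis.

We should therefore expect clearly more intracellular puncta per cell with vesicles from each of the three placentas, and few or none with carrier. The size of the excess may vary between placentas. We would read it as uptake of labelled vesicle material, remembering that one punctum can contain many vesicles.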